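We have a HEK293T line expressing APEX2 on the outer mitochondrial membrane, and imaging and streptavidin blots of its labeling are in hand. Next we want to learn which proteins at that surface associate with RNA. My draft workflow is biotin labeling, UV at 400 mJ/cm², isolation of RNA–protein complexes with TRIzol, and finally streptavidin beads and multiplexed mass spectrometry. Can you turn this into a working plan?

The change that matters most is replacing UV with light formaldehyde fixation. Your beads will keep only the biotinylated portion of whatever survives the first enrichment, and UV supplies much less protein to begin with. Two successive losses can push real binders below detection.

1. Complete and quench the peroxidase reaction first, since labeling already fixed cells blurs spatial specificity.
2. Add 0.1% formaldehyde in PBS for 10 minutes at room temperature. Stop it with 125 mM glycine for 5 minutes.
3. Take the interphase through three rounds of TRIzol and chloroform, precipitate it with methanol, and heat it in 1% SDS buffer at 95 °C for 20 minutes.
4. Digest the cooled sample with RNase A/T1, partition again, and precipitate the organic phase for streptavidin capture.

Before the full run, blot matched fractions alongside UV, uncrosslinked and RNase-free preparations. Look for RNase-dependent SRSF1 without histone H3 or actin, remembering that a few markers cannot guarantee proteome-wide purity. Report the hits as RNA-associated, since some may be held through other proteins, and test the important ones for direct contact using UV.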